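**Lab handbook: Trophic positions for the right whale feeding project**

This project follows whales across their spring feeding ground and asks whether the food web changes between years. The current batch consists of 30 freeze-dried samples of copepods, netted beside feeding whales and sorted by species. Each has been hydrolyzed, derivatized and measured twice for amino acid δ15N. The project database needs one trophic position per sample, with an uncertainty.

1. **Confirm what was analyzed.** In cetacean tissue, the glutamic acid–phenylalanine gap widens less than assumed, so the standard equation reads low. Proline is then worth testing against known diets, although its success varies among labs. This batch contains copepods, so whale metabolism has no bearing on it and the standard equation applies.

2. **Inspect the duplicates.** Reject peaks below the size at which repeat measurements start to disagree, because weak signals give unstable ratios.

3. **Calculate TP = 1 + (Glu − Phe − 3.4)/7.6.** The 3.4‰ term is the offset in algae, and 7.6‰ is the increase per trophic step. Both are routinely used for marine zooplankton.

4. **Propagate the errors.** Include both measurements and both constants, since instrument precision alone overstates your certainty.

5. **Compare the answers with known feeding habits.** Grazers should lie near 2 and omnivores somewhat higher. Implausible values call for another look at peak integration and sorting.

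6. **Enter each result with its equation.** Keeping the same constants across years prevents a change in calculation from looking like a change in diet.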